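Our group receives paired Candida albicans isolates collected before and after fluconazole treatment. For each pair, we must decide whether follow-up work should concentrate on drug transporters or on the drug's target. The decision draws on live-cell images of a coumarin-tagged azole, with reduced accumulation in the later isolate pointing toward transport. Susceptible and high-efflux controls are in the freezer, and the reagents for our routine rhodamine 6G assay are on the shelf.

1. Dilute overnight cultures of the pair and both controls 1:50 in YPAD, and shake at 30 °C for two hours. Do not starve them as you would for rhodamine. In PBS, even with glucose, both isolates may stay dark, hiding any difference and misdirecting the follow-up.

2. Pipette probe into the growing cultures, starting at 1 µM for two hours. Keeping cells in rich medium during loading matters most, apparently because visible accumulation needs growth.

3. Fix the dose at the lowest that plainly labels the susceptible control. Higher doses stain sooner but can saturate the signal.

4. Collect a time series, with the weaker enantiomer in parallel if available, and choose an endpoint before the curves separate. The potent probe is a working drug and can drive up its own uptake once exposure runs much past two hours, probably through membrane injury. Use the weaker form for any longer localization work.

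5. Wash and mount in PBS to remove free probe, then inspect the susceptible control first. Expect an endoplasmic reticulum pattern. If it is dark, repeat the run, because failed loading looks like efflux.

6. Take mean cell intensity minus mean background for every image, and average across independent experiments to allow for daily variation. Keep comparisons within one species, as baselines differ.

7. Test efflux separately by starving cells in PBS, loading rhodamine, adding glucose, and tracking signal loss. A dimmer later isolate that also expels rhodamine faster warrants transporter work.

8. Measure minimum inhibitory concentrations, which brightness cannot predict. An increase with unchanged accumulation and efflux makes the target a reasonable next place to look.

9. Recheck both controls in PBS, PBS with 2% glucose, and YPAD whenever the species or fluorophore changes. Support for the medium choice is limited and qualitative, and neither proposed mechanism has been directly demonstrated.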